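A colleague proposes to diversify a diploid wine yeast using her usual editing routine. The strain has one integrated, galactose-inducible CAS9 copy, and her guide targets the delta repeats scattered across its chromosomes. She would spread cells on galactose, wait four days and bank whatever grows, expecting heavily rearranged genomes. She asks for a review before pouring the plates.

First split one culture three ways: uninduced, 2 or 4 hours in liquid 2% galactose before glucose plating, and continuous galactose. Count colonies and test about 20 continuous survivors for CAS9 by PCR.

In hybrid diploid budding yeast with one inducible CAS9 targeting Ty1 repeats, prolonged induction kills nearly everything, and survivors, mostly lacking CAS9, are about as altered as pulsed cells. If her strain follows suit, she would sacrifice her library for nothing.

Should survivors prove rare and mostly CAS9-negative, she should keep them for sequencing and try pulses first.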